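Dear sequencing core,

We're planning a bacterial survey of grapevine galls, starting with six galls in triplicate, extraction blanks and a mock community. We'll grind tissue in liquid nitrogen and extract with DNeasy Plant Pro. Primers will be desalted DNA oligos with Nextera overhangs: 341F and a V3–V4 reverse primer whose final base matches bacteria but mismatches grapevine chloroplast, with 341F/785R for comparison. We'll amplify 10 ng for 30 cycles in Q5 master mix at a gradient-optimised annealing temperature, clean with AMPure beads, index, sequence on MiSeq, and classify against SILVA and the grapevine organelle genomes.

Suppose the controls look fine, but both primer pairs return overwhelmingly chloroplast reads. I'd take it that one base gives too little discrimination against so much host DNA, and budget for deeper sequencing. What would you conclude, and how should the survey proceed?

Host DNA certainly has a large head start. Ten nanograms represents roughly ten thousand diploid grapevine cells, potentially carrying a million or so plastid 16S copies, against perhaps thousands of bacterial copies. However, a terminal mismatch that remained intact would impede every priming event on the original plastid templates. Although their copies would then amplify normally, a roughly hundredfold initial penalty should noticeably enrich bacteria unless they were extremely scarce.

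The question is whether the mismatch survives. Q5 has a proofreading exonuclease that removes a mispaired 3′ base much faster than the polymerase extends it. These primers are ordinary, unprotected DNA, so the discriminating base can be removed within an extension step and replaced with the chloroplast-matching one. The selective primer then behaves much like a universal primer, though labs report mixed results on this loss of selectivity. Similar results from both pairs are therefore expected even if the chosen position could discriminate well.

Other explanations fit less comfortably. Desalted oligos contain truncated products, but synthesis starts at the 3′ end, so these mostly retain the critical base. Annealing optimisation offers little protection because a terminal mismatch barely changes duplex stability. Clean blanks and an accurate mock community argue against contamination and general amplification failure, but a bacterial mock cannot test chloroplast rejection. Very low bacterial abundance remains possible, although this comparison cannot establish it. Deeper sequencing would also be inefficient: at 99% host reads, 20,000 bacterial reads cost two million reads per sample.

The most likely reading is that proofreading erased the mismatch, so concluding that one base is insufficient risks abandoning a workable primer. Confidence in that mechanism is high, although the achievable enrichment is uncertain. Reorder the selective primer with phosphorothioate bonds at its last two or three 3′ linkages, and repeat the comparison on the existing extracts and mock community. Set the survey's sequencing depth from the bacterial fraction obtained with that protected primer.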